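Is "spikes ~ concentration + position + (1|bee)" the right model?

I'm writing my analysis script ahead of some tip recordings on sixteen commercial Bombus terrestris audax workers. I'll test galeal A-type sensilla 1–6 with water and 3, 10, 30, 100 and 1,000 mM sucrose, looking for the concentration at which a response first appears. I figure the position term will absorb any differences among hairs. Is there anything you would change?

Yes, restrict it to sensilla 1–3 in every bee. Sensilla 4–6 fire more to plain water, and in practice you won't sort those spikes from the main sugar neuron's.

Your position term treats that background as a fixed offset. That's unsafe, because lactose, xylose and mannose above about 10 mM turn it off. What sucrose does to it is unsettled, but quieter hairs leave less background to misread.

Fit your mixed model to those three hairs, compare every concentration with water, and call the lowest one significantly above it (post hoc p<0.05) your threshold.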